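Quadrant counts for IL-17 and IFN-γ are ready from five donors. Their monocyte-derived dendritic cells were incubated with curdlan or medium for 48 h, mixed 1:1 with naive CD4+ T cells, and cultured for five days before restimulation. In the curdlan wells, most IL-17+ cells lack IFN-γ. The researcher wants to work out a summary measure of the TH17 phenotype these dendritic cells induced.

Most people would calculate the IFN-γ+ share of IL-17+ cells for each donor, and following how the counts arise shows that this is right here.

Each T cell's fate reflects the signals present as it begins responding. When T cells join only a few hours after dectin-1 stimulation, TGF-β has yet to be activated, and co-production is inflated. Such data would call for longer priming and an active TGF-β1 add-back. These dendritic cells had 48 h, well beyond that delay, so the ordinary calculation can proceed.

Let N be the number of live CD4+ T cells, p the probability of making IL-17, and q the probability that an IL-17 producer also makes IFN-γ. The expected double-positive count is D = Npq, and the expected IL-17-only count is S = Np(1 − q). Adding gives D + S = Np. Therefore p = (D + S)/N and q = D/(D + S).

Calculate both per donor, compare with the medium controls, and report that dendritic cells primed with curdlan for 48 h induced mainly IFN-γ-negative TH17 cells.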